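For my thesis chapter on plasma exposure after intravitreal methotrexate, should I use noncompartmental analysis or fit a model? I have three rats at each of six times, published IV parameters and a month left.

Use noncompartmental analysis as your main result. It answers the exposure question, is easy to defend and should take a few days, whereas 18 observations will support only a very simple model.

Assuming each rat gave one sample, build a composite profile from the arithmetic mean at each time. Report observed Cmax and Tmax, and calculate AUC to the last quantifiable time with linear trapezoids. Bailer's method gives its standard error, and Satterthwaite degrees of freedom give a suitable confidence interval. The R package PK handles this design, as does the sparse option in Phoenix. If rats were bled repeatedly, use a batch method, or individual analyses for complete profiles.

State your rule for values below quantitation, and check whether using zero or half the limit changes the AUC. Report a half-life only if at least three points after the peak decline convincingly, and flag AUC to infinity if more than 20% is extrapolated. A half-life much longer than the IV value probably reflects slow release from the eye.

Multiply AUC to infinity by the published clearance and divide by dose to estimate the fraction reaching the circulation. Call it approximate, because strain, anaesthesia and assay differ between studies, and show the range across the best-matched papers. Check that dose and clearance are both per rat or both per kilogram.

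A model is worthwhile if you need to predict repeated dosing or your sampling missed much of the tail. In that case, fix disposition to the IV values, fit only a first-order absorption rate and bioavailability to the pooled data, and see how the results move when clearance changes by about 30%. Some drugs, though not all, are delayed between vitreous and blood, so if the fit peaks too early, check whether one transit compartment helps, fixing the vitreal rate from independent data if available. Skip population modelling, since one sample per rat cannot separate between-animal variability from residual error.

I'd finish the analysis and a semilog plot showing every rat in week one, allow three days for any modelling, and keep the rest for writing and your supervisor's comments.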